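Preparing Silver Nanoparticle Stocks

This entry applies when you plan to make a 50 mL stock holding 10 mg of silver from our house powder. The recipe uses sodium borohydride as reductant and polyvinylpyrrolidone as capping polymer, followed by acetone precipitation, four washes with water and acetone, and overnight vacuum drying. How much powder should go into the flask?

Counting the residue after polymer burn-off as silver overstates the metal, because this powder retains sodium borate, which survives both washing and heating. Treat that figure as an upper limit.

1. Run Cu Kα X-ray diffraction, since borax or tincalconite peaks below 38° 2θ reveal the salt.
2. Digest weighed powder in nitric acid even if none appear, because diffraction overlooks noncrystalline material.
3. Measure the digest by atomic absorption, which gives silver alone, and calculate its fraction of the powder.
4. Weigh out 10 mg divided by that fraction.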